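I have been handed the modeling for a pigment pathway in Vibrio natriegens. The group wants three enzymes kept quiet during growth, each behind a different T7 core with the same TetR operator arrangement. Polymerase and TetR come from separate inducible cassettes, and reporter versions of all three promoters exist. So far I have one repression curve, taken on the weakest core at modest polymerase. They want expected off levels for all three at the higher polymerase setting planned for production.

A quick answer would give all three promoters the floor of that one curve, and would probably understate every off level. In E. coli, repressed T7 promoters retain a leak proportional to polymerase level divided by the core's activation constant, however much repressor is added. My curve comes from the lowest drive in the project. Five times the polymerase on a core ten times stronger would mean about fifty times the leak above background.

I will therefore fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

The last term stays linear and outside the fraction, because leak keeps rising after activation saturates.

First, I need relative polymerase and repressor levels, T and R, from a reporter expressed from each cassette. I will also measure each assembled promoter without polymerase. If an operator junction has created a host promoter, I will redesign it or add its activity to the background β.

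Second, I will titrate polymerase on a reference core without TetR to get α, β, K_A and m, leaving m free.

Third, I will titrate TetR at fairly strong, fixed drive until output flattens. The transition gives K_R and n, and the plateau gives δ = (floor − β)/x. The calibration must show TetR still rising there, or I may only be seeing inducer saturation.

Fourth, I will get the other two K_A values from unrepressed output at subsaturating polymerase. Everything else is shared, unless someone changes the operator number, its position or the polymerase type.

Finally, I will test a very different core and a second polymerase level at saturating TetR. Floor minus β against x should form one line through the origin, and I will compare predictions on a log scale. This check matters because the term is empirical, I cannot assume it holds in Vibrio, and support across polymerase levels is thinner than across cores. If it passes, I will report β + δx as each promoter's lowest attainable output.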